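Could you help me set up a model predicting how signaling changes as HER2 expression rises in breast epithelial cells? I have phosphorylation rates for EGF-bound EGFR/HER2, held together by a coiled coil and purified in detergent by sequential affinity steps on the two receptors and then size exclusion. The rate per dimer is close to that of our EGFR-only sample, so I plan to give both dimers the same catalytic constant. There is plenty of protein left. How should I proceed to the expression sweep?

Measure how much of your sample is heterodimer before fixing that constant. EGF favors EGFR homodimers so strongly that they can account for around half the dimers after coiled-coil pairing, both affinity steps and size exclusion. That would pull your two rates together, and any hidden difference will matter more as simulated HER2 rises. Support for that proportion is limited, so obtain your own.

1. Run differently labeled receptors on fluorescence-detection gel filtration, with and without EGF and tether. Readily formed homodimers alongside tether-dependent heterodimers are a warning.

2. Give priority to quantitative mass spectrometry of your leftover pool, and check fractions across the peak for drift. If it holds only these two dimers, the EGFR:HER2 molar ratio R gives the heterodimer fraction f = 2/(R + 1).

3. Get an approximate second estimate by cryo-EM, counting before you reject any classes. Look for tilted heterodimer ectodomains and homodimers perpendicular to the micelle.

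4. Swap EGFR's dimerization arm, precursor residues 266–281, for a flexible linker. This disrupts homodimers but retains heterodimer formation and HER2 phosphorylation. Swap HER2's arm, residues 270–285, as a negative control. Measure composition again, since these variants are unproven for purification and turnover work.

5. Assay your EGFR-only dimers under identical conditions, then calculate k_hetero = [k_obs − (1 − f) × k_homo]/f, with all rates per dimer. At f = 0.5, the true gap between the dimers is twice the apparent gap, and its uncertainty at least doubles. The calculation assumes independent activity and is untested for these receptors, so compare it with the EGFR arm variant.

Then run the sweep across the full range of k_hetero allowed by the errors in f and both rates. If you must start sooner, leave k_hetero free and state that the homodimer contribution is undetermined. Model association and dissociation separately, because your constant describes tethered complexes in detergent and cellular EGFR/HER2 contacts are brief.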